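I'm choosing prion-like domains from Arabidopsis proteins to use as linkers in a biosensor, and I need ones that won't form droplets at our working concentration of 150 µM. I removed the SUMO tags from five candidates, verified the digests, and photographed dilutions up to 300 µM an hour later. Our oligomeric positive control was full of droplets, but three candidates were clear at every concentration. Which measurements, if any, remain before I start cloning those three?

You still need an overnight reading. Isolated prion-like domains can remain clear for 10 to 12 hours after complete digestion and then separate, so your candidates might yet condense at 150 µM. Record their thresholds as undetermined.

Set up the dilutions again, sealing them straight after adding protease to prevent evaporation. Keep them at constant temperature, and score all candidates and the control together after 12 hours or more. The timing may differ for plant domains, so reimage at 24 hours, and postpone your choice while droplets keep appearing at lower concentrations.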